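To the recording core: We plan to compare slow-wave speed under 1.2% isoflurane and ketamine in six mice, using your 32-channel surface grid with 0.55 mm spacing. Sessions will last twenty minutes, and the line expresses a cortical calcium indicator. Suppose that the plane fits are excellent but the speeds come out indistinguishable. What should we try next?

Before adding animals, consider that your readout is calculated, and more than one property contributes to it. A group that is low on the property of interest can draw level by being high on another. Yeast geneticists meet this when they judge a delay in division by the volume that cells gain: faster-growing controls can gain as much as mutants that really wait longer.

Your second contributor is the complexity of the wavefront, which seems greater under isoflurane. Widely spaced contacts probably blend opposing timing gradients, raising the computed speed. A slower isoflurane wave could thus tie with ketamine's, and you would wrongly report no effect.

Excellent fits are no defence. Coarse sampling makes complex waves look planar as well as fast, and can even invert a ranking on a single grid.

Book calcium imaging at 0.05 mm, keeping your doses. We will bin the signals progressively to 0.55 mm and repeat detection at each size. If spacing is concealing a difference, the speed curves should separate toward the fine end and converge near your grid's spacing.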